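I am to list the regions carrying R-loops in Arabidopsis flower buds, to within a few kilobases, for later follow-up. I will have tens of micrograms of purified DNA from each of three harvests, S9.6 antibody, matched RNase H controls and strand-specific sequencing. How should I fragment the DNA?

Nonspecific antibody binding would be most people's concern, but the RNase H controls cover it. I am also letting an enzyme set the ends of what I recover, which misleads whenever those ends are treated as biological. Restriction enzymes widen R-loop peaks, and S1 misplaces edges, possibly through hybrid damage. That is why boundary work calls for mung bean nuclease, at 5 U per 100 µl overnight at 37 °C.

My list makes no claim about boundaries, however. A fragment that extends to the next restriction site still identifies the region, and with ample DNA, restriction digestion is adequate for finding loci. I will use our usual restriction cocktail, immunoprecipitate and report the enriched regions.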